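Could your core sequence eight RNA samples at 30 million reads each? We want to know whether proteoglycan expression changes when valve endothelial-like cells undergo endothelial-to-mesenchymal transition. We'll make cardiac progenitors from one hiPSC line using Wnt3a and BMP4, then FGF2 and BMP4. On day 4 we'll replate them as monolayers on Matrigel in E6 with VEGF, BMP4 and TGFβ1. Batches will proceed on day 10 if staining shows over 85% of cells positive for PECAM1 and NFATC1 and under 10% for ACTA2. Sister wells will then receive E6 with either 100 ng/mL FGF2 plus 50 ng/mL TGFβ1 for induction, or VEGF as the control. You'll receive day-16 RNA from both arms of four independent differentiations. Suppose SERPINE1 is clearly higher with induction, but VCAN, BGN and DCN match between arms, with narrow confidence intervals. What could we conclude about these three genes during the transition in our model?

Four paired differentiations at 30 million reads should measure these transcripts adequately, provided they are appreciably expressed, and narrow intervals would exclude a large difference hidden by noise. TGFβ carried in the Matrigel is unlikely to erase the treatment contrast, since a thin coating supplies little beside 50 ng/mL, and higher SERPINE1 would confirm that the arms experienced different signalling.

However, SERPINE1 is a direct TGFβ target that rises within hours, whether or not a cell changes identity. A transition takes days, and the last check of identity comes six days before harvest. Are the controls still endothelial on day 16? They have already spent days 4 to 10 in BMP4 and TGFβ1, both drivers of endocardial transition, and hiPSC-derived endothelium readily drifts towards mesenchyme, although findings on this vary from lab to lab. VEGF in a minimal medium may not prevent that. The day-10 staining establishes a largely endothelial starting population, but cells can retain PECAM1 and lack ACTA2 early in the transition.

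If both arms went on to transform, VCAN, BGN and DCN might each rise severalfold and finish level, while the added TGFβ1 still kept SERPINE1 higher in the induced wells. The same result would appear if neither arm transformed, or if only the induced arm did and these genes stayed flat. Those possibilities give different answers to the biological question. Lineage markers in the sequencing data would help distinguish the final states, but no day-16 sample can reveal where proteoglycan expression started.

The eight samples would therefore support only the conclusion that, in this line, induction and VEGF leave these three transcripts at similar levels on day 16. They would not show that the genes are unchanged during the transition. How far the controls will drift is uncertain, but their history makes drift too plausible to assume away.

The sequencing should proceed with twelve samples, adding day-10 RNA from a sister well of each differentiation. Repeating the PECAM1 and ACTA2 staining in both arms on day 16 would then establish whether any change from baseline accompanied a transition.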